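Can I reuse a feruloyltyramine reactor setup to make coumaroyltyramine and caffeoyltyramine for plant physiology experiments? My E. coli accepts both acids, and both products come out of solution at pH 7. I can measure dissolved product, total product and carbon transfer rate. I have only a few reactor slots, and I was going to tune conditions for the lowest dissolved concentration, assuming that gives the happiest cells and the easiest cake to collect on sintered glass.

Choose conditions by filtration time and recovery, because low dissolved product does not guarantee a filterable solid. Feruloyltyramine shows why. Adding pure or crude seed suppresses its concentration spike, yet can clog the filter while leaving both the titer and the initial respiration drop unchanged. It is best left to nucleate spontaneously.

Give each new compound an unseeded run first. Let it overshoot, follow respiration, and calculate precipitate as total minus dissolved product. Time the vacuum filtration of a fixed volume of fresh broth through a 16–40 µm frit, then wash, dry, weigh and assay the cake. Do not stockpile broths, since cold storage past two days can spoil the comparison.

Be prepared for trouble, as both of your products can clog even without seed. Caffeoyltyramine production can also depress respiration lastingly despite precipitation. If the baseline fails, a small dose, sieved seed or later addition is worth trying against an unseeded control. Those options are untested, and even the warning about seeding rests on little evidence.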